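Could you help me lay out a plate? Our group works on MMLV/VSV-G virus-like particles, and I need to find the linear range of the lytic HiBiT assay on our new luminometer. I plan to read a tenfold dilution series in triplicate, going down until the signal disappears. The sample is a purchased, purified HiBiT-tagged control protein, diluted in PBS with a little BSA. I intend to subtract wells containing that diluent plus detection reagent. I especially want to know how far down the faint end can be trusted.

Your diluent is the right blank, and you can run the plate as planned.

The occasion for a more elaborate control is a sample of concentrated MMLV/VSV-G particles. Those give lytic signal even without a tag, which a buffer blank misses, so they have to be judged against untagged particles processed the same way. Your wells will hold purified protein in a defined solution, with no particles or concentrated culture material. Everything in them apart from the standard is also in your blank, even at the faint end.

Here is how I would proceed.

1. Make one batch of PBS with BSA and use it for both the dilutions and the blanks, so that the two match.

2. Prepare the tenfold series from the supplier's stated concentration. Mix each tube thoroughly and change tips between steps, because carryover distorts the lowest points most.

3. Load equal volumes in triplicate into an opaque white plate, along with replicate blanks. Keep the brightest wells away from the blanks and the faintest standards to limit light spilling between them.

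4. Make up the lytic reagent according to the kit instructions, add the same volume to every well, mix, and give all wells the same incubation.

5. Read the whole plate at the instrument settings you intend to use routinely, and record those settings.

6. Subtract the mean blank from each reading and plot the result against concentration on logarithmic axes. In the linear range, each tenfold dilution gives a tenfold fall in corrected signal.

7. Exclude points at the top where the response flattens, and points at the bottom that lose proportionality or cannot be clearly separated from the scatter of the blanks.

Report the remaining interval as the linear range for this standard on your instrument. There is no need to make any particles for this plate.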